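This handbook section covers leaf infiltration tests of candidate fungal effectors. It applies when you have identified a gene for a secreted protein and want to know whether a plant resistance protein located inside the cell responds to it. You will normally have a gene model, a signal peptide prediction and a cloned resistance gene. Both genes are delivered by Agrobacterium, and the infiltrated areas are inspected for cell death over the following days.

Plan several versions of each candidate from the beginning. Cutting at the predicted site can remove residues essential for a response, while leaving the signal peptide on prevents recognition of certain other effectors.

1. Obtain the whole spliced coding sequence, including its native start and stop. This template supplies every version by PCR, whereas a fragment ordered already trimmed lacks the residues you may need back.

2. Run at least two cleavage predictors, such as SignalP and PrediSi. Treat disagreement, or a signal peptide longer than about 30 residues, as a warning that the boundary may lie inside the functional protein.

3. Build both the full-length and predicted mature forms, because either can fail. To remove k residues, put a start codon before coding nucleotide 3k + 1 and retain everything through the stop.

4. When the boundary is doubtful, add deletions every five or six residues from about 20, plus any alternative predicted site. Close spacing matters because a handful of residues can decide the outcome. For a prediction of 36, remove 0, 20, 25, 30 and 36. On a tight budget, start with full length and one deletion of 20 to 26.

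5. Use one vector throughout so that the inserts can be compared. Infiltrate each with and without the resistance gene to expose nonspecific death, and include a known recognised pair to confirm that the leaves respond.

6. Accept repeatable, resistance-dependent necrosis from any version as evidence of recognition. If full length outperforms the predicted mature form, suspect excessive trimming.

7. Never discard a candidate on one construct. Where possible, retest negatives in resistant and susceptible lines of the natural host, which may show weak responses that tobacco misses.

These lengths are starting points based on few effectors, and the frequency of either failure is unknown. An active deletion does not identify the natural cleavage site. For recognition by surface receptors, retain a functional signal peptide.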